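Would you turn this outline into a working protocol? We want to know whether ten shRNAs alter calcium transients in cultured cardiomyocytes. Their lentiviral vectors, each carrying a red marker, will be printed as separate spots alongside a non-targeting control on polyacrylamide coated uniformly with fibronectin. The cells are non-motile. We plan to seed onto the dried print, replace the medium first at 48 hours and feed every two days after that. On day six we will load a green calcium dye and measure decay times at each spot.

Your feeding schedule is fine. The handling that causes trouble on printed arrays is rinsing before seeding or just after attachment, which increases construct mixing when HEK293 cells grow on fibronectin islands. You have non-motile cardiomyocytes on a uniform coating, and your first exchange is at 48 hours. Such cultures keep their pattern through routine medium changes from that point, whichever mechanism explains the HEK293 effect.

1. Print replicate spots of every vector, spreading the control spots across the gel. Mark the dish orientation so that you can match images to the map.
2. Seed the cardiomyocytes onto the dried print at your normal density, distribute them evenly and incubate until the scheduled first feed.
3. At 48 hours, remove the spent medium from the edge of the dish and add warm medium down the wall. Do not let the gel dry.
4. Repeat every two days. Withholding feeds would deprive the cells of fresh nutrients for no benefit.
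5. On day six, photograph the red marker and align the patches with the print map. Draw a measurement region within each patch.
6. Load the calcium dye and wash out the excess according to its instructions. The concern about cell mounds lifting by day four belongs to HEK293 arrays and does not set your schedule.
7. Record several transients per spot at constant temperature. Pace at a fixed frequency if you can, because beating rate affects decay time.
8. Subtract background and measure the time from each peak to half recovery. Average the beats within each spot, then compare each shRNA with the controls in the same dish.
9. Repeat with independent cell preparations, and verify knockdown for any shRNA you intend to pursue.

Go ahead with ordinary medium changes, starting at 48 hours.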